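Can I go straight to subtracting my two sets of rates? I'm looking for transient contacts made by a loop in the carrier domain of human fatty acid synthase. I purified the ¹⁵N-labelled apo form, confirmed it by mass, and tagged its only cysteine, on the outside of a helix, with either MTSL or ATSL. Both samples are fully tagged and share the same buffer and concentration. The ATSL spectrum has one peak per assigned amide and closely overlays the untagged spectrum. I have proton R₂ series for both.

Yes, your ATSL sample is a suitable reference.

The time to worry with carrier proteins is when the tag hangs from the phosphopantetheine arm. Swapping MTSL for ATSL there can make the arm settle into two persistent states, which splits peaks and distorts intensity ratios. The remedy is to quench the MTSL sample with ascorbate and use that instead. Your protein is apo, so it has no such arm, and your overlay already supplies the normal check on a surface tag.

Fit each peak's decay to I(t) = I(0)exp(−R₂t), then compute Γ₂ = R₂(MTSL) − R₂(ATSL) residue by residue. The uncertainty is the square root of the sum of the two squared fitting errors. Leave peaks that vanish with MTSL out of the fits, and list them as coming within about 10 Å at least occasionally.

Now look for loop residues with larger enhancements than your structure predicts. Because Γ₂ is weighted by r⁻⁶, brief close encounters can dominate, so don't read the values as average positions. You need no further sample.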